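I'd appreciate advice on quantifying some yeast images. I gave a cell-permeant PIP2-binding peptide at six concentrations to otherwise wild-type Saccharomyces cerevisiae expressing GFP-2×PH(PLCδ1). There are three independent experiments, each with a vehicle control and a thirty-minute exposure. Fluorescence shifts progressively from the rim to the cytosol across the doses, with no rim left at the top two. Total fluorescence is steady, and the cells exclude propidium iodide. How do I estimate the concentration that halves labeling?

This reporter binds PIP2 tightly, so a compound seeking the same lipid has to compete with it. That probably explains why a binder such as neomycin can affect signaling while leaving the rim bright. When that happens, you partly lower PIP2 with a weak lipid-consuming enzyme and test again. Your peptide already clears the rim at normal PIP2 levels, so you can analyze the images you have.

Hide the sample names, fix one criterion for a labeled rim, and score over 100 cells per concentration in each experiment. Divide each percentage by that experiment's vehicle percentage. Fit a descending sigmoid against log concentration and read off where relative labeling reaches 0.5. Fit the experiments separately, then report the geometric mean and range of the three estimates. Add intermediate doses if the transition is poorly covered.

Call the result the half-maximal concentration for reporter displacement at thirty minutes. It depends on uptake and reporter expression, so it is not a binding constant. To say whether the lipid is masked or lost, you would also need to measure total PIP2.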